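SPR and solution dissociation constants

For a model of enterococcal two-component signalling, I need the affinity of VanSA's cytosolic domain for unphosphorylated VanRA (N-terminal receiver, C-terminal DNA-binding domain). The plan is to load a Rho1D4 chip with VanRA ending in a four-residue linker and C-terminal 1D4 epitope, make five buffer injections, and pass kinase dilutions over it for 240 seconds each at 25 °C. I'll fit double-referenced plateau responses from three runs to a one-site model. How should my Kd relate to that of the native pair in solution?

Let's draw the surface from the bottom up: antibody, 1D4 epitope, linker, DNA-binding domain, and finally the receiver domain. Could the tag spoil the interaction? The kinase docks on the receiver, so the tag would have to unfold or cover a separate domain at the other end of the protein. A short terminal peptide is unlikely to do either. Capture also gives us a consistent orientation without chemically modifying the binding face. If some VanRA were inactive, we would mainly lose maximum response, while the half-saturating concentration would stay the same.

Next we ask whether the plateaus are trustworthy, given that captured protein can leak off. The initial buffer injections allow the surface to settle and supply blanks, and double referencing removes most remaining drift and bulk signal. We would need substantial loss of capacity across the series to distort the curve badly. Kinase and regulator complexes generally exchange quickly, so 240 seconds should be ample, and mass transport does not shift a true equilibrium plateau.

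Finally, the kinase is expected to be a dimer, so it could bridge two captured VanRA molecules and appear to bind more tightly. That requires a substantial share of the receivers to be suitably spaced and oriented, which is mainly a concern at high loading. With modest loading, prompt dissociation and a good one-site fit, we have little reason to think it dominates. Running one series at lower capture density would check this directly.

We should therefore expect your Kd to approximate that of the cytosolic domain and untagged, unphosphorylated VanRA in solution, roughly within a factor of two or three in the same buffer at 25 °C. It is a reasonable value for the model, provided we express kinase concentration consistently as monomers or dimers.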